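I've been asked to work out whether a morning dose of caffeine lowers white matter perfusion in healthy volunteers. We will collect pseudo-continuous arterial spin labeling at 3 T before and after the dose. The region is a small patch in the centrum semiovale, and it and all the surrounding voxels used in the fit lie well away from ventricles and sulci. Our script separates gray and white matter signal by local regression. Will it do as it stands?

I would add a cerebrospinal fluid (CSF) term if the tissue bordered fluid. There, a two-tissue fit credits signal in CSF spaces to tissue, and adding the term shifts gray matter estimates by roughly 10% in cortex and 30% in choroid plexus. But my kernels hold almost no CSF, so there is nothing for that term to account for, and its coefficient would be unstable. I'll keep the script, fit ΔM = pGM·mGM + pWM·mWM from the difference signal and tissue fractions, and quantify perfusion from the white matter signal, mWM.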